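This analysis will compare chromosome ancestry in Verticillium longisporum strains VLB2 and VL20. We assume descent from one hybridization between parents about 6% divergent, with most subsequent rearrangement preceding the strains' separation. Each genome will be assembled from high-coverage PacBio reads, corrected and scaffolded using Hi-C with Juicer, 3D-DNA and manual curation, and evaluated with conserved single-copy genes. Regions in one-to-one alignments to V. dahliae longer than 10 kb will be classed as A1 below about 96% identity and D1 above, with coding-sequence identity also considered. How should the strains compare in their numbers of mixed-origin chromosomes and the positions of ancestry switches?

Under your assumptions, exchanges between A1 and D1 chromosomes mostly happened in the strains' common ancestor, so both should inherit the same junctions.

If that result turned out to be false despite good gene completeness, I would first suspect joins between the two parental copies, since conserved-gene counts barely notice such errors. However, 6% divergence means roughly 600 differences per 10 kb, ample for corrected, high-coverage long reads to separate them. Even a 150-base Hi-C read covers about nine differences on average. An occasional misjoin in a long repeat is possible, but producing many matching mosaics would require the same errors in both assemblies to survive contact-map curation. That is unlikely, and reads spanning the junctions can settle doubtful cases.

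I would next consider ancestry assignment, because an unusually conserved A1 segment could exceed 96% identity, or a divergent D1 segment fall below it. Using the same reference could reproduce that error in both strains. Still, alignments longer than 10 kb, supported by coding identity, average out much of this variation. It might mislabel isolated segments or blur boundaries, but should rarely reverse long ancestry blocks.

You should therefore find similar, possibly identical, numbers of mixed-origin chromosomes in VLB2 and VL20, with most ancestry switches at homologous positions. A few differences can reflect rearrangement, deletion or gene conversion after their separation. Compare switches by their flanking sequences, since chromosome numbering, orientation and coordinates may differ between assemblies.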